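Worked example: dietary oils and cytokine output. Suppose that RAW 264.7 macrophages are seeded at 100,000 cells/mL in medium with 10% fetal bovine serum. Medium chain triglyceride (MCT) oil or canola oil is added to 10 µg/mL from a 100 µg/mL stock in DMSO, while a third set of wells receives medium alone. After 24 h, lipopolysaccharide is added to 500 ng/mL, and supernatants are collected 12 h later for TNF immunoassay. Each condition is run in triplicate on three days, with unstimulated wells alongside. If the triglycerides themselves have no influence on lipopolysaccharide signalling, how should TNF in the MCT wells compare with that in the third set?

The dilution matters most here. Reaching 10 µg/mL from a 100 µg/mL stock means that one tenth of the final volume is stock, so the oil wells contain 10% DMSO, while the third set contains none. That is about 1.4 M solvent, alongside roughly 20 µM MCT. Macrophage cultures generally tolerate 0.1–0.5% DMSO, and inflammatory responses can be dampened at around 1–2%. These wells receive a concentration normally used for freezing cells, but held at 37 °C for 36 hours.

The timing makes this worse. Osmotic stress begins within minutes, and membrane damage, growth arrest and death follow over hours. With a doubling time of roughly 12–18 hours, the medium-only cells should reach about 250,000–400,000 per mL before lipopolysaccharide arrives. The DMSO-treated cells will probably have fallen well below their starting 100,000, and any survivors will respond poorly. Growth arrest alone would therefore cut TNF output about threefold, before counting death or suppressed signalling. By comparison, diluting the medium and serum by a tenth is trivial, and 500 ng/mL lipopolysaccharide remains a near-saturating dose. The unstimulated wells will not reliably expose the problem, because their TNF should be low anyway.

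TNF in the MCT wells should therefore be far lower than in the third set, probably near background, even if the triglycerides do nothing. The canola wells should collapse similarly, which could be mistaken for an anti-inflammatory effect shared by both oils. To test the oils, prepare a 10 mg/mL stock and dilute it 1:1,000, checking that it disperses properly, or use ethanol or an emulsion if it does not. Give the control wells the same vehicle concentration and measure viability at harvest. Under those conditions, inert triglycerides should give the same TNF as the vehicle control.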